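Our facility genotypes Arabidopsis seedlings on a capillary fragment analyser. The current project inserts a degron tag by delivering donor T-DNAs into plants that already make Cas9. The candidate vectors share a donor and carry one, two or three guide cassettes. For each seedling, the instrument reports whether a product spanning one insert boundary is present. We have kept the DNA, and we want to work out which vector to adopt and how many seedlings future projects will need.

A boundary peak appears whenever that end has recombined, whatever happened at the other. If J is the fraction of seedlings with a peak and f is the share of those that are precise, useful yield is p = J × f.

Ranking vectors by J assumes that f is constant. However, when one guide is already efficient, additional identical or different cassettes may leave cutting unchanged and shrink f severalfold. Then p falls while J holds steady.

You must therefore measure p directly. Amplify the stored DNA with primers beyond both homology arms, confirm correct full-length alleles, and divide their count by the transformants screened. Adopt the single cassette if p reaches a few percent, and consider more if it targets poorly.

The chance of finding nothing among N plants is (1 − p)^N, approximately exp(−Np). Setting this to 0.05 gives N ≈ 3/p, or 150 plants at 2%.

The cassette effect rests on thin evidence and varies between laboratories, so check it by comparing your vectors' precise counts with Fisher's exact test.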